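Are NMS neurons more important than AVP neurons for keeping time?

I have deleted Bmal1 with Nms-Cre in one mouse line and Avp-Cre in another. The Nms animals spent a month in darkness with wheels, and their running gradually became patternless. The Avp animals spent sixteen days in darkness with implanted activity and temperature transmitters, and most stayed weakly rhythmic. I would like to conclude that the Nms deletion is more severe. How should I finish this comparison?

Put both lines through the same assay for the same length of time in darkness. Your contrast could come entirely from how you measured them. AVP Bmal1 knockouts generally hold a weak home-cage rhythm, yet most stop running rhythmically some 10–20 days into darkness. NMS knockouts also lose wheel rhythms gradually, while their home-cage and temperature rhythms resemble those of the AVP line.

I would give both lines and their controls four weeks of darkness with wheels and transmitters, plus matched groups with transmitters only if you can.

Score every animal by chi-square periodogram twice, say on the first ten days and the last ten. Testing the whole month lets early cycles earn a "rhythmic" label for a mouse that later fell apart. Find the breakdown on the actograms and give the proportion rhythmic in each window. Before trusting a negative, make sure that ten days suffices for your controls and that the mutant was still using its wheel.

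Then compare readouts. If temperature keeps cycling while running does not, suspect that particular output. If everything fades, but only in mice with wheels, suspect wheel access. If it fades in both housing groups, suspect prolonged darkness.

Behavior alone cannot show that the SCN has stopped. For that question, track PER2::LUC in the shell and core separately for each cycle, remembering that slices may show only fleetingly an effect that persists in the animal. Where they conflict with behavior, use cell-specific fiber photometry. Remove a 24-hour moving average, smooth the trace, and call the midpoint between each upward and downward zero crossing a peak. The spacing of peaks gives the period.

Findings differ between labs, and the thin evidence does not establish that wheels cause the breakdown, so let your matched groups test whether this holds for you.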